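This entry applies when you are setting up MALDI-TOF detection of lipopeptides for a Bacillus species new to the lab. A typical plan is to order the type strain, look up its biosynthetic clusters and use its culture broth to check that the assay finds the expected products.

1. Grow a chemically confirmed producer in parallel. Type strains can carry a cluster yet show no product, as B. licheniformis DSM 13 does with lichenysin. My own guess is that its genes are silent.
2. Measure surface extract and supernatant separately. Pumilacidins appear mainly in the former, while the latter commonly shows bacillibactin regardless of lipopeptides.
3. Name peaks from each strain's own fragmentation spectra, since genes only suggest candidates.
4. If only the producer shows the compound, report it as undetected in the type strain under your conditions, and validate the assay with the producer.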